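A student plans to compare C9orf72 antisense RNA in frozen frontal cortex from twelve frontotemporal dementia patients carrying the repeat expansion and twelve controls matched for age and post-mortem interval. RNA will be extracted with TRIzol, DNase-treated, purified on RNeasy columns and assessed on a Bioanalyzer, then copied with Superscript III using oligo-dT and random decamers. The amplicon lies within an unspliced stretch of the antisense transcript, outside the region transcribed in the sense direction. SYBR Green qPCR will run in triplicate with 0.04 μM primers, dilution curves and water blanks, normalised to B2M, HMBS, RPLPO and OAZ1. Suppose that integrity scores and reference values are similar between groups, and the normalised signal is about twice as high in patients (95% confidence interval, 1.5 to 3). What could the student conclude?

Let's start with what could supply the template. An unspliced amplicon looks the same in cDNA and genomic DNA, and water blanks cannot tell them apart. Suppose, roughly, that a well receives the equivalent of 20 ng of RNA, or 1,000 to 2,000 cells. Even at one antisense transcript per ten cells, we have 100 to 200 RNA copies, giving perhaps tens of cDNAs. Those cells held 2,000 to 4,000 genomic copies, but if TRIzol leaves a few percent and DNase leaves a few percent of that, we are down to a few at most. Similar carryover in both groups would also shrink the ratio. To invent a doubling, we would need DNA rivalling the cDNA selectively in patients, which is unlikely. Wells without reverse transcriptase would confirm this cheaply.

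Could the primers run out? At 0.04 μM in an assumed 20 μl, we have 0.8 pmol of each, or about 500 billion molecules. SYBR signal crosses threshold at very roughly 10 to 100 billion products, so most primer remains when we take the reading. Annealing will be slower and the plateau lower, but both groups share those conditions, and the dilution curves measure the efficiency. Even at 85% efficiency, a one-cycle gap means 1.85-fold rather than twofold.

We might also worry that random decamers copy both strands. Here, though, the amplicon lies outside the sense transcription unit, so there should be essentially no sense RNA to compete, whereas we would need an excess as large as the whole control signal.

The student can therefore conclude that antisense RNA containing this region is about twice as abundant, relative to the reference transcripts, in the patients' frontal cortex, with a plausible range of 1.5 to 3. This is a steady-state level in bulk tissue, so it leaves open whether synthesis, stability or the mix of cells accounts for the increase.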